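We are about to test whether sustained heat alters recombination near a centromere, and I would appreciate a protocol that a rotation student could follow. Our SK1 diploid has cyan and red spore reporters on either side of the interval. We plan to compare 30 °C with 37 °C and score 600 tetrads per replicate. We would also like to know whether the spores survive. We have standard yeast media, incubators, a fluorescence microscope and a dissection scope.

The most important choice is to sporulate on solid medium. In shaken acetate at 37 °C, expect very few SK1 cells to sporulate, which makes the temperature look unusable. On plates most can, so you should not need a cooler setting or a heat pulse.

1. Inoculate at least three independent colonies into 5 mL YPD each and grow overnight at 30 °C. You can skip acetate pregrowth.
2. Spin gently for two minutes and resuspend each pellet in 450 µL sterile water.
3. Spread 150 µL onto each plate, made with 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar.
4. Keep one plate per colony at 37 °C and another at 30 °C for ten days. A liquid control would mix up the effects of heat and method. Do a time course if you want to finish sooner.
5. Using a bent pipette tip, scrape a quarter of the lawn into 1 mL water, adding more if it is sparse. Leave the asci undigested and score within three days.
6. Make two counts of at least 200 cells. Efficiency equals asci divided by the sum of asci and unsporulated cells. Tally tetrads separately, because heat can increase one-spored and two-spored asci.
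7. Divide 600 by the fraction of all cells that are tetrads to find how many cells to examine.
8. Confirm that cyan and red each segregate 2:2 before scoring a tetrad, as a lost signal can imitate a crossover.
9. Dissect about 24 tetrads per condition for viability. This tells you nothing about spores in incomplete asci.

The advantage is established for very few strains, and its cause is uncertain, since pregrowth may contribute. If you change background, try plates and liquid side by side and keep whichever gives more tetrads. Many other strains will not sporulate at 37 °C even on agar.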